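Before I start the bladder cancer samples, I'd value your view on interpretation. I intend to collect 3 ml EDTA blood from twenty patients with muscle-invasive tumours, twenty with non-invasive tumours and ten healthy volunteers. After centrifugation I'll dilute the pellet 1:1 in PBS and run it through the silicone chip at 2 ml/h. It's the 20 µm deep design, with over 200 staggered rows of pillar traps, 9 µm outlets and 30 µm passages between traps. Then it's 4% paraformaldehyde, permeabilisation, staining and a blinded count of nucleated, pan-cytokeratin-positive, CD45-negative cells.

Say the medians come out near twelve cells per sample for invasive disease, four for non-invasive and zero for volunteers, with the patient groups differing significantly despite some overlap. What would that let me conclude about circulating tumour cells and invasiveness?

Let's imagine our conclusion proved wrong despite clean volunteer samples, and work backwards. Volunteers cannot reveal tumour cells that we missed. Small or deformable cells can slip through 9 µm outlets, and cytokeratin-poor cells go uncounted. To create our difference, though, recovery would have to be about threefold better in invasive disease. Some size bias is plausible, but that much is unlikely, and cytokeratin loss in invasive tumours would tend to shrink the gap.

Could the chip have filled up or let cells bypass the traps? The 30 µm passages keep blood moving, most blood cells deform through the outlets, and over 200 staggered rows offer repeated chances of capture. We have little reason to expect a threefold group bias there.

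Volunteers also miss cells shed by resection or biopsy. That could matter if the groups were sampled at different points in treatment, so we draw everyone's blood beforehand.

With that timing, we can reasonably conclude that muscle-invasive disease is associated with more circulating tumour cells, as defined by this capture and staining method, at about twelve versus four per 3 ml. The overlap means we cannot reliably stage an individual from the count, and the comparison does not establish that these cells cause invasion or predict metastasis.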